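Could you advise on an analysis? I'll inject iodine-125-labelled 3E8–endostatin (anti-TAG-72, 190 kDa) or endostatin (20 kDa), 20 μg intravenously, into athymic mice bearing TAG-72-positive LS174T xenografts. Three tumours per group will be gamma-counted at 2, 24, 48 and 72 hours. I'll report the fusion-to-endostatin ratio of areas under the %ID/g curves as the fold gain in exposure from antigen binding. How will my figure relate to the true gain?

Your ratio will almost certainly overestimate the gain from antigen binding, possibly by a large factor, because it also includes the gain from making endostatin into a large, long-lived protein.

At 20 kDa, endostatin is filtered by the kidneys, and most will leave the blood within a few hours. The 190 kDa fusion escapes filtration and may also be recycled through FcRn, so it should supply the tumour for much longer. Leaky vessels and poor lymphatic drainage let even an irrelevant antibody reach roughly a few %ID/g in xenografts. Your sampling falls mostly at 24 to 72 hours, when little free endostatin will remain, so you could obtain a severalfold ratio even if the fusion never bound TAG-72.

The two gains multiply. For illustration, a fivefold gain from persistence and a threefold gain from binding would give you a ratio of fifteen. Your two groups cannot separate those factors.

Add a matched, non-binding antibody–endostatin fusion, labelled and dosed identically. The tumour AUC of 3E8–endostatin divided by that of this control estimates the gain from binding. Collect blood at each time point to check that the two fusions circulate similarly. If that construct is unavailable, blocking with excess unlabelled 3E8 is an alternative, although abundant TAG-72 can be hard to saturate. With the present design, report the figure as the overall gain in tumour exposure to label from 2 to 72 hours.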